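A band of about 12–15 kDa, the size of mature GDF15, appears in medium from Caco-2 cells even when this protein's usual cleavage site is mutated. A second site is possibly being cut. The general point is that altering a recognition signal doesn't guarantee that processing stops.

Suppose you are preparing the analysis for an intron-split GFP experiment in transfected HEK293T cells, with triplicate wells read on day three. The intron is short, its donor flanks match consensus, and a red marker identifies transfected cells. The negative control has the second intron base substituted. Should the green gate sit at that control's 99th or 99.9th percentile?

Both choices assume that a slightly altered site is unusable, and any processing that persists will raise the baseline. Match the parts:

| Part | GDF15 | Reporter |
|---|---|---|
| Alteration | Cleavage site mutation | One donor substitution |
| Assumed absent | Mature protein | GFP |
| Suggested escape | Backup site | Strong flanks and many copies |
| Error | Product's effects credited to precursor | Real signal called background |

Either percentile would put the gate too high and undercount positive cells in every sample. The suggested escapes differ, so the repair here is to weaken the same site further, with no hunt for another.

In this reporter, substituting either donor base between consensus flanks preserves a substantial fluorescent population. It goes dark after two hits, meaning both donor bases or one base with an altered flank. Build the control with both bases changed, and confirm that it overlaps cells given only the red marker. Then choose your percentile, apply the identical gate throughout, and report intensity as well, because percent positive can saturate.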